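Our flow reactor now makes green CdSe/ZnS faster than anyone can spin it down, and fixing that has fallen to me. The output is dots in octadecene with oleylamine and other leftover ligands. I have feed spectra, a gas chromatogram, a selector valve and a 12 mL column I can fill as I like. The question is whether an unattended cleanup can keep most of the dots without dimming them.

My instinct is to plumb in our usual ethanol precipitation, but loose agglomerates will not cling to packing. I should keep the dots in their oil and immobilize that. Methanol allows this because the oil stays separate and spreads onto hydrophobic glass.

I will use nonporous octadecyl-silanized beads, 70–110 μm, after confirming that they pick up a fluorescent coat in a vial of crude and methanol. A dye injection will give me VE, the volume needed to flush 99.5% of its signal.

The valve program starts with methanol conditioning, then delivers 1 mL of crude along with methanol, which suits my column size. I will try 5 mL/min and keep the band out of the bottom quarter. Next come 2 VE of methanol, 0.5 VE of ethanol, and hexane for collection. Ethanol belongs that late because it strips the film harder, and I will trim it if green appears downstream.

Roughly 80% recovery with little dimming seems reasonable, but replication is thin. I will compare dilution-corrected exciton absorbance times volume, and quantum yield, before and after.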